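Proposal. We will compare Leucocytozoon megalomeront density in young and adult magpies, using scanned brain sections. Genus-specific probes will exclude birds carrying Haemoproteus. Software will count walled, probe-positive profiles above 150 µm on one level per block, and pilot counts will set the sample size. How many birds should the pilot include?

Review. Mixed infection is the obvious concern, but your probes deal with it. I would ask instead about recognising objects by silhouette, which lets anything similarly shaped into the total. Biofilm software does this when it scores clumps of virus-exposed bacteria as biofilm, although they make no matrix.

In owls, vessels filled with ordinary meronts can imitate megalomeronts 300 µm across. That is only a suspicion in magpies, but it would inflate your density and base the sample size on a mixture.

Before fixing numbers, check whether the walls in a few birds of each age are vascular. Stain adjacent sections for smooth muscle actin, and seek lining cells, luminal erythrocytes and branches. Classify profiles where these agree as meront clusters. Then size the pilot from confirmed megalomeronts, each in one cell with an enlarged host nucleus.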